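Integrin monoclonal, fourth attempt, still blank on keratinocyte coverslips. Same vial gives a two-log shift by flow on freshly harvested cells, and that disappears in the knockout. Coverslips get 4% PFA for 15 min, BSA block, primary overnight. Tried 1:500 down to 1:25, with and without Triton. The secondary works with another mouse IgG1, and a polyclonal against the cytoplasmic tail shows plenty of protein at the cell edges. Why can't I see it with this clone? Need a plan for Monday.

Most likely PFA is destroying or masking the epitope. Assuming your flow cells were unfixed, the clone recognises native integrin, and all four imaging attempts have fixed the protein before the antibody could bind.

On Monday, stain live and fix afterwards. Put coverslips in cold HEPES-buffered medium with 1% BSA and the antibody at your flow concentration, or about 10 µg/ml, for 30 to 45 minutes at 4°C to limit internalisation. Wash three times in cold PBS with calcium and magnesium, fix in 4% PFA for 10 minutes, then block and add secondary. Run the knockout and your usual protocol alongside. Use subconfluent cultures, because antibodies reach the underside of a keratinocyte sheet poorly.

The quickest diagnostic is to split some harvested cells, give half your usual PFA treatment, and stain both for flow. If fixation abolishes the shift, you have your explanation.

If the shift survives and live coverslips stay blank, the epitope may be hidden when the integrin is bound to matrix, and exposed by harvesting. Check whether the clone is function-blocking or conformation-specific, and try cells replated for 30 to 60 minutes, which should have more unengaged receptor.

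If you need to fix first, try acetone or methanol at −20°C for 5 minutes. For localisation alone, the tail polyclonal will do, once you've confirmed that its edge staining disappears in the knockout.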